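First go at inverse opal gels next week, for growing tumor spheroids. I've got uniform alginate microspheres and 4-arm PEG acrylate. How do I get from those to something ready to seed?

Pack the beads, cure PEG around them, then dissolve them with EDTA. Assuming they're calcium crosslinked, beads of 200 to 300 µm suit most spheroids.

Rinse them in saline and settle them into a mold 1 to 2 mm deep, tapping to pack. Wick off the liquid and press lightly with a mesh, because the contacts between beads become the windows your cells enter through.

Make 10% w/v PEG acrylate with 0.1% LAP in HEPES-buffered saline, avoiding phosphate, which strips calcium. Draw a few bed volumes through, remove the excess, cover, and promptly cure at 405 nm and about 10 mW/cm² for 3 to 5 minutes. Long soaks let PEG enter the beads. Irgacure 2959 works if you only have 365 nm, though more slowly.

Punch discs and shave off any surface skin. Rock them overnight in 50 mM EDTA, pH 7.4, at 37 °C with a couple of changes. Disinfect in 70% ethanol for 30 minutes, wash in sterile PBS for a day with several changes, and equilibrate in medium. Skip RGD, since nonadhesive walls encourage aggregation.

To seed, blot briefly, add 100,000 to 500,000 cells in 20 µL per 6 mm disc, and top up after an hour. Expect spheroids in two to five days. Try a spare disc first, and if cells stay on top, compress the next bed more. If that fails, suspect leftover alginate, since EDTA only removes calcium and long chains can stay trapped. This doesn't happen in every gel, so check by staining a cut disc with toluidine blue alongside plain PEG. If the center turns purple, leach longer or switch to beads made from shorter-chain alginate.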